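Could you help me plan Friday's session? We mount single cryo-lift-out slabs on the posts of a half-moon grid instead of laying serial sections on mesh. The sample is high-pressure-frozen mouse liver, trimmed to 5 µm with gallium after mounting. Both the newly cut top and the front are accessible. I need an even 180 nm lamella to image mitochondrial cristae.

Start by facing the slab's top toward the injector and depositing organometallic platinum for roughly 20 seconds. Trimming left it bare, and even gentle polishing through bare material seems to groove the front, leaving a patchy coating and a streaked lamella. Aim the beam straight down through this cap to polish the front at 1 nA. Afterward, coat the front for roughly 60 seconds at your milling angle and thin. Results elsewhere are mixed and your mount is different, so confirm on a spare slab that cryo-TEM shows continuous platinum.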